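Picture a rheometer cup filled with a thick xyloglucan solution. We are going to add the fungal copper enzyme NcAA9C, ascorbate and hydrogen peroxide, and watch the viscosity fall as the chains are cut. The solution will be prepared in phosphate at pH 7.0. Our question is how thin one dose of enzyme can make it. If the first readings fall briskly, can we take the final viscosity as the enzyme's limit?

Dissolve that xyloglucan in MOPS instead. In phosphate at pH 7.0, NcAA9C is reduced about tenfold more slowly and inactivates sooner, although its initial rate looks normal. Changing the instrument does not change that chemistry, so an early plateau would understate what your dose can do. The bacterial SmAA10A is little affected, which is why we judge buffers enzyme by enzyme, on reduction, initial rate and the full curve. At the plateau, add fresh enzyme, since renewed thinning shows inactivation. Report the plateau reached by the first dose in 50 mM MOPS at pH 7.0.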